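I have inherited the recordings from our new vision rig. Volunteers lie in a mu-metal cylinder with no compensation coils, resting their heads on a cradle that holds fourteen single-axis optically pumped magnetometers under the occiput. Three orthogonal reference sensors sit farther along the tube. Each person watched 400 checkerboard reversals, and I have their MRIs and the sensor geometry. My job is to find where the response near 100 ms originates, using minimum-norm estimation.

Most people would regress out the references, average and invert. They would avoid homogeneous field correction (HFC), since brain fields look partly uniform across so small a cradle and about half the amplitude could go. But amplitude is the wrong thing for me to protect. In this cylinder, leftover interference could be large enough to move the source maximum, and HFC may remove proportionally more of it than of the response. I will include it provisionally.

First I will notch out mains, band-pass filter and discard bad channels, whose noise HFC would spread. Then I will regress the references out of every scalp channel.

If all fourteen survive, their unit orientations form a 14 × 3 matrix N. I will multiply the data by M = I − N pinv(N) and replace the lead field L with ML, so the model expects the attenuation. First order costs three dimensions, whereas second order would cost an unaffordable eight. After epoching, I will estimate covariances and whiten at rank eleven.

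The deciding step is a second run without HFC on identical channels and trials. For each run I need the signal-to-noise ratio (SNR), |peak mean − baseline mean| / baseline standard deviation, at sensors and sources. HFC stays if SNR rises across volunteers and the maximum lies plausibly in visual cortex. I will choose on half the trials and report on the rest.

I will also map each location's lead field norm and distrust peaks where it is low, especially at the cradle's rim.

The evidence for this approach is narrow, and it could backfire if interference is weak or my sensors are nearly parallel and see just one field lobe. So I will check that ‖Ml‖/‖l‖, for the target's lead field l, exceeds the fraction of baseline noise retained. Switching to a beamformer would mean comparing afresh, since it might gain nothing.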